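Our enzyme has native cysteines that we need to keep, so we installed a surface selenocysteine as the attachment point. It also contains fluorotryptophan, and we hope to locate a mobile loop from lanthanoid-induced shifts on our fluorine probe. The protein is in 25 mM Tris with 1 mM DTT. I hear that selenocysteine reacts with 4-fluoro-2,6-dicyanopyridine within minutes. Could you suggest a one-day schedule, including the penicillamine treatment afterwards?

The shifts you want come from metal held by a tag whose two nitriles have both condensed with aminothiol. Selenium speeds up attachment, but you should still assume that condensation needs salt and concentrated reagent. Ordinary millimolar ligation conditions can give no addition overnight without NaCl, and merely one with it.

In the morning, treat 50 µM reduced enzyme with 250 µM pyridine reagent for ten minutes at pH 7.5 and 25 °C. Your DTT is tolerated. Exchange into 50 mM Tris-HCl containing 300 mM NaCl.

Before lunch, incubate 50 µM conjugate in **300 mM NaCl and 0.5 M penicillamine**, with 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. Verify an overall gain of 391 Da. Seeing 127 or 259 Da should prompt a check of those two concentrations. Support for the salt effect is only qualitative, so test milder mixtures by timed mass measurements.

Once conversion is complete, switch to NMR buffer, quantify with an extra 5400 M⁻¹ cm⁻¹ at 280 nm, and add roughly 0.6 lanthanoid ions per tag.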